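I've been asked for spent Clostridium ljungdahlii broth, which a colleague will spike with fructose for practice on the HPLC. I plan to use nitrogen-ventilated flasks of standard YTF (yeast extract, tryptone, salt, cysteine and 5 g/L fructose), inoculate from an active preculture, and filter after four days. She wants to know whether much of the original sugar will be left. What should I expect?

I notice that the fuel is weighed out while the trace nutrients are left to chance. That can make a healthy organism look feeble, much as early-weaned mouse pups stay small on recovery gel, possibly through malnutrition. Plain YTF does leave this bacterium short of iron, costing about 40% of the biomass and doubling the batch time.

But that could only mislead me if I were reporting speed, yield or products, or sampling early. Her question is about leftover sugar on day four. Iron-limited cells keep consuming fructose and finish it in roughly two days, so the answer is the same either way.

I'll tell her to expect little or none, make the YTF as usual, and filter on the planned day.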